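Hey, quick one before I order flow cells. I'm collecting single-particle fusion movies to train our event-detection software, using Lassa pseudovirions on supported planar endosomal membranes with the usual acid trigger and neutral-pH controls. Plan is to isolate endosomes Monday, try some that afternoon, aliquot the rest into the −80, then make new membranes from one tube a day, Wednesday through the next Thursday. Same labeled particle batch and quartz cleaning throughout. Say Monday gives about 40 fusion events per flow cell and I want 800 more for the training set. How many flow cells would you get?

The arithmetic gives 20 flow cells, but does Monday's rate carry over? Monday uses fresh endosomes. Every later movie uses frozen ones. So I need to know what reaches the quartz after thawing.

Could the particles or the cleaning explain a change? Both stay the same, so I rank them low, provided the particles are stored properly. What about repeated thawing or slow aging? One tube a day avoids the first, and ten days at −80 should cause little of the second.

That leaves the single freeze. What can it do? Ice and concentrated solutes can rupture endosomes and make them clump or reseal. Soluble contents escape. Clumps may wash away, while small fragments may spread preferentially. Does that matter when I am going to flatten the endosomes anyway? Lost contents may matter little, but membrane orientation does. Efficient Lassa fusion relies on the luminal domain of LAMP1, which has to end up facing the particles. Thawed material could give a convincing membrane with little usable receptor. Sucrose from the isolation may protect it, but I can't assume that.

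Would the controls warn me? Neutral pH should be quiet on both good and damaged membranes. I could just get very few events, with more stalled particles among them. Extra flow cells would be a poor remedy for that.

I think a substantial loss after freezing is a real risk, though I can't put a number on it. I would get about 30 flow cells: 20 for fusion, and ten for controls and failures. I would budget those for fresh endosomes, imaging as much as possible on Monday and booking further isolations for the rest. On Tuesday, I would also test one thawed tube against Monday's yield. Only if it comes close would I keep the frozen schedule.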